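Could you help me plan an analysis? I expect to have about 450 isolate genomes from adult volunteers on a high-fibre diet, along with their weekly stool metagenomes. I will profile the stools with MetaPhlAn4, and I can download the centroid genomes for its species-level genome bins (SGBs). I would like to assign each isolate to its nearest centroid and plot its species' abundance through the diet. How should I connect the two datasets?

Your two sets of labels will come from different rules. Isolates are named by average nucleotide identity (ANI) across the genome, whereas stool profiles are built from reads matching marker genes. Most labels agree, but the profiler can consistently report one SGB's genomes as another SGB, even with the matching release. An affected isolate's plot could show a false absence or follow the wrong bin.

The evidence is thin, coming from MetaPhlAn4's January 2022 database, and the frequency is unknown. Markers may favour different neighbours, or bins may be merged or missing in the marker database. The following check works whatever the cause.

1. Run FastANI against each SGB's centroid, or a representative where there is none. Provisionally take the best hit exceeding 94% identity and 30% alignment. This accommodates slightly broad species, but permits up to 10–12% divergence within a bin.
2. Randomly choose genomes from every bin, including bins with excellent hits. Covering them all matters most. Add each genome that failed the cutoff.
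3. Simulate reads with ART (`-ss HS25`). Three to five genomes per bin at tenfold coverage is a starting point that hasn't been validated.
4. Profile each read set alone, with exactly the version, database and settings used for your stools.
5. Retain labels that match. If all sampled members return the same alternative, relabel the entire bin, remembering that sampling can miss a dissenting minority. If they differ, first try profiling all members, checking contamination and deciding one by one.
6. Assign cutoff failures whatever label the profiler gives, and drop genomes that neither method places. If an ANI-labelled isolate is undetected in its own reads, its abundance is unknown, so don't plot zeros.

This recipe is practical, although its effect on final results hasn't been established. A new label predicts profiler output without proving species membership. Keep both labels on file, and draw your diet curves using the profiler's.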